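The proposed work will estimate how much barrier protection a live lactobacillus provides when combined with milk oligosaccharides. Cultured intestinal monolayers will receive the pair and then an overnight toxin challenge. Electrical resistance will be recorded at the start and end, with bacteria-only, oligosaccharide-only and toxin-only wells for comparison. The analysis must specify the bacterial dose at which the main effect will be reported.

Starting density will be varied tenfold across a range covering 10⁵ cfu/mL and our customary dose, with and without oligosaccharides, under challenge and without antibiotics. One heavy dose could conceal protection: in toxin A-treated T84 cells, L. rhamnosus with bovine milk oligosaccharides works best at 10⁵ and fails above 10⁷. Other systems may differ. Selection will rest on the challenged combination's retained resistance, regardless of acidification, bacteria-only optima or toxin-free readings. We will confirm and report a lower inoculum if it protects better, and otherwise keep our customary dose.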